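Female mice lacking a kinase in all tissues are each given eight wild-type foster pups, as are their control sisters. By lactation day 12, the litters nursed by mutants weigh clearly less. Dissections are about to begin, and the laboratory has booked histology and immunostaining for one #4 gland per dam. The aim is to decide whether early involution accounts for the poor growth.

Start with what feeds the litter. If mᵢ is the milk delivered by pair i, the total supply is

M = m₁ + m₂ + m₃ + m₄ + m₅.

Pup growth depends on M, whereas a #4 section describes the tissue behind one term. Extending its result to the sum requires all pairs to behave alike. Yet they develop under different signals, and #3 can involute while #4 markers remain normal. Adding dams cannot repair this, because it only describes #4 more precisely. The design follows from that gap.

1. Any term could fall, so inspect and photograph all five pairs, recording suckled teats and pup deaths.
2. Most importantly, #4 cannot stand in for #3, so collect and weigh both from every dam. Add abnormal glands with matching controls. Pooling dilutes a local change, while discarding or replacing shrunken glands removes the evidence.
3. Comparisons require equivalent material, so fix the right side and snap-freeze the left throughout, splitting each gland if the sides differ. Before freezing, clear #3 of muscle and #4 of its lymph node.
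4. Small size has several causes, so measure alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein at both positions. Require alveolar loss, raised pSTAT3, increased death and reduced pSTAT5 for a diagnosis. Casein staining does not measure mᵢ.
5. Genotype belongs to the dam, so use dams as replicates within each position. For each measurement y, calculate d = y₃ − y₄ per dam. The regional effect is mean d in mutants minus mean d in controls, tested against zero.
6. A term can also fall through abandonment or failed development, so check the suckling records and examine the affected position in virgin and late-pregnant females.

Nothing here implies that #3 always fails first. Evidence for that pattern is limited and its mechanism is unknown. Normal findings at both positions would shift attention toward milk composition, ejection and maternal care.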